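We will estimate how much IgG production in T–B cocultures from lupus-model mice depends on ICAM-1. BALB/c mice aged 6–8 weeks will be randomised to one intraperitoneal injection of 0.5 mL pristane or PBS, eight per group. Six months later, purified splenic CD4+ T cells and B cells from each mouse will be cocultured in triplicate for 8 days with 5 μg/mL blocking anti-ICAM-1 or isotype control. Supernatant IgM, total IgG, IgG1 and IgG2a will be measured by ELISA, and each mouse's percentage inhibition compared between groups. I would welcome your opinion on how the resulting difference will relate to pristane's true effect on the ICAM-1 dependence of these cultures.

Your mice will be about seven and a half to eight months old at harvest, so it is fair to ask whether age-related lymphocyte activation contributes. But the PBS mice age just as long, and each mouse is compared with its own isotype control. Ageing could only create a group difference by interacting with pristane, which would be part of pristane's effect at that time point. Eight months is also well short of the roughly 18 months or more at which BALB/c mice are considered old, so I would expect its contribution to be small beside pristane's chronic inflammation.

I also considered whether the blocker could run out over eight days, particularly with activated cells carrying more ICAM-1. At 5 μg/mL you have about 33 nM antibody, or 2 × 10¹³ molecules per mL. Roughly one or two million cells per mL, each with 10⁵ to 10⁶ copies, offer 10¹¹ to 2 × 10¹² sites. That is an excess of about tenfold at worst and more likely a hundredfold. Internalisation and shedding would have to turn over the whole surface pool many times to exhaust it, and the important T–B contacts begin early, when blockade is strongest.

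Finally, percentage inhibition becomes unstable if PBS cultures secrete almost nothing. ELISAs typically reach roughly 1 ng/mL, while these cultures plausibly accumulate tens of ng/mL or more, so this should be manageable. Report absolute concentrations too, and run antibody-containing medium as a blank to confirm that the added immunoglobulin is not detected.

I expect the between-group difference to be a fair estimate of pristane's true effect on the ICAM-1 dependence of these cultures, in both direction and approximate size, with no material distortion from ageing. It will describe the combined T and B cell populations at six months, and the design can stand as planned.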